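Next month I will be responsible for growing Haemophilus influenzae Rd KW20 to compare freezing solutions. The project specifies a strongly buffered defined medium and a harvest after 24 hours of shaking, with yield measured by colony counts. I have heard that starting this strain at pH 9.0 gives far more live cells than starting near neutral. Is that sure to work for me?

No, it isn't certain. The roughly fourfold advantage over pH 7.5 holds at 18 hours in shaken, supplemented brain-heart infusion without added ornithine. I'd bet on neutralized acid waste as the reason, and my buffer might already do that job. My later harvest could also change things.

I'll start equally inoculated cultures at both pH values on three days, checking colonies and pH at early stationary phase and 24 hours. I'll move to pH 9.0 only if its harvest counts keep coming out ahead.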